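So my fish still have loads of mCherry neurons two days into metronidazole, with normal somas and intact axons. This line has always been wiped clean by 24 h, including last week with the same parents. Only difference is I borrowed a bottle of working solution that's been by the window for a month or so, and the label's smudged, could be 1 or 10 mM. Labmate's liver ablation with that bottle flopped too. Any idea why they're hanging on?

It's almost certainly the bottle, given that it failed for your labmate too. Metronidazole is light sensitive, so a month by the window may have degraded it, and 1 mM would be too weak for most standard nitroreductase lines anyway.

Discard it and make fresh solution from powder at your usual concentration, typically 10 mM (1.71 g/L) in embryo medium with 0.1 to 0.2% DMSO. Dissolve it fully, keep the dishes under foil, and replace it daily.

Treat untreated siblings alongside a vehicle control, and expect clearance by 24 hours as before. You can re-treat the current fish as a quick check, but use new ones for data, since these are older and may have had a partial dose. If fresh solution fails too, try another lot of powder.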